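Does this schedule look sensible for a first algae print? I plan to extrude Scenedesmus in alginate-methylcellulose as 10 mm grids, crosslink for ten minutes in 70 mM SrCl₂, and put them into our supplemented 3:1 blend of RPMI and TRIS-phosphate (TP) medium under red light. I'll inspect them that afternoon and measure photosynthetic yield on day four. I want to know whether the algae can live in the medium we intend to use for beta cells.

You would wrongly reject a usable medium. Scenedesmus moved directly from strontium into that blend looks normal at first, but fails to grow and has no detectable photosynthetic yield by day four. Five minutes in TP beforehand prevents this. A 30-second rinse saves only about a fifth of normal yield, so use a timer.

Remove the crosslinking bath, immediately submerge the grids in TP for five minutes, and then replace it with your blend. Yield can take four to seven days to reach normal, so add a day-seven reading.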